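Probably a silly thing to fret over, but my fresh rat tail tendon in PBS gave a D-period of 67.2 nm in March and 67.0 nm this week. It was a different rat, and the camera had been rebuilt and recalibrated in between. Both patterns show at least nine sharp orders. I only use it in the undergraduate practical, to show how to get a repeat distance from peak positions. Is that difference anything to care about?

No, that's nothing to worry about. Both values are normal for wet rat tail tendon, which is usually quoted as 67 nm. The difference is 0.3%, equivalent to just 3 mm in a 1 m camera length, so recalibration alone could account for it, and a different rat or slightly different mounting tension could also contribute. Nine sharp orders tell you that both specimens were well ordered.

Use either pattern for the practical. Have the students plot peak position q against order number and fit a straight line, with D equal to 2π divided by the slope. The slope should be about 0.094 nm⁻¹ and the intercept close to zero. An intercept of about one peak spacing means they have misnumbered the orders, which is easy if the first is behind the beamstop. If they measure live, keep the tendon sealed and wet, since drying brings D down to around 64 to 65 nm.

You could even hand out both patterns. Their fitting errors may well be smaller than 0.2 nm, which makes a nice lesson in why the error on a fit is only part of the uncertainty.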